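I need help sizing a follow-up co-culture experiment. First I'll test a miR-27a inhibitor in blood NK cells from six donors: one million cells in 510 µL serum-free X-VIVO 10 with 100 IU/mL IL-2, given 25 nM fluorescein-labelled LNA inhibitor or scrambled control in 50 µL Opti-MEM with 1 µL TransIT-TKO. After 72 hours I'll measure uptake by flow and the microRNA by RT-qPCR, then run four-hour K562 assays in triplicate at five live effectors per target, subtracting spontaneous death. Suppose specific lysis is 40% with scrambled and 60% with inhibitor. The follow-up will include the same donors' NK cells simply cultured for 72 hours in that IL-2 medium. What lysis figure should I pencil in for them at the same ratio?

Let's ask whether scrambled cells are a fair stand-in for untouched ones. At 25 nM in 560 µL, we have 14 pmol of oligonucleotide, roughly 0.1 µg, with the reagent at about 0.2% by volume. Both are modest doses. Could they activate or injure the cells regardless of sequence? A short LNA control is generally a weak innate stimulus beside three days of 100 IU/mL IL-2, which both groups receive. We also count live effectors, so modest transfection losses won't lower the ratio. To move lysis from 40% to 30% or 50%, we would need killing rates to change by roughly a third, which seems unlikely from such mild treatment.

Does anything run out differently? We supply about 50 IU of IL-2 per million cells, and some will be consumed, but similarly in both groups. The Opti-MEM dilutes it by only 9%, and 40% lysis leaves the assay well short of saturation.

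We should pencil in about 40% specific lysis for the simply cultured cells, allowing roughly five points either way. For sizing, we can expect a gap of about 20 points to the inhibitor and little or none to scrambled, using the paired variation from the six donors.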